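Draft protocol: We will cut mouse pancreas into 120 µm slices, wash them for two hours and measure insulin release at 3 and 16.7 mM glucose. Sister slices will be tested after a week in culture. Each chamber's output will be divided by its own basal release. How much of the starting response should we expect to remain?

Comments: Unequal islet numbers are the obvious concern, but dividing by each chamber's basal release largely handles that. More troubling is that the reference measurement closely follows an injury. Living cells react to preparation, and the reaction gets recorded as their normal state. Tissue dissociated for RNA sequencing, for example, switches on stress genes even on ice. Here the blade may depress the starting value, so apparent retention could be too high, even above 100%.

In human pancreatic slices, cutting temporarily blunts glucose-stimulated insulin secretion, probably through stress, and hours of washing don't appear to restore it. For mice this is only a suspicion, so amend the draft:

1. Split consecutive slices between same-day and rested runs.
2. Rest the second set for about 24 hours on gas-permeable dishes.
3. Wash and test both identically.
4. If the rested slices respond better, use them as the baseline.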